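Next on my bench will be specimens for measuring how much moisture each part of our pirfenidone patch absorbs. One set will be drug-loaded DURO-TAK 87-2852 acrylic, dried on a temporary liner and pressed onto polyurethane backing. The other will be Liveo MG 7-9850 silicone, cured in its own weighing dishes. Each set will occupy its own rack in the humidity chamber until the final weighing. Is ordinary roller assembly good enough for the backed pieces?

Seeing those two adhesives named together reminds me of their weak joint. In pirfenidone patches, this silicone stays behind at peeling if it is made separately and then pressed onto this acrylic. For a complete patch I would apply it wet, above 10 mg/cm², and cure it on the acrylic at 80 °C for 20 minutes.

Here, though, the silicone stays in its dishes and never meets the acrylic. The only layers I'm joining are dried acrylic and polyurethane, and a roller suits that pair.

I'll cast the drug layer evenly on its liner and dry it in the solvent-safe oven, first for 10 minutes at 30 °C and then for 30 minutes at 60 °C. I'll roll on the backing and leave it for at least 24 hours. Meanwhile I can mix the silicone 1:1, degas it and cure it in tared dishes. Then I'll cut the backed pieces, remove their liners and record the starting weights. I'm going ahead with the roller.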